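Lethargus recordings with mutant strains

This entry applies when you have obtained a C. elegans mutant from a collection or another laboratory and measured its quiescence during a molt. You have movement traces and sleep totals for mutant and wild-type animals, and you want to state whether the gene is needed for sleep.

Verify and outcross the strain before interpreting normal totals.

1. Genotype fln-2 in mutants, controls and mating males, because several stocks, including stock-center ceh-17(np1), carry ot611.
2. Backcross to verified wild type, retaining your mutation and losing ot611. This or another variant hides the ceh-17 deficit, although other mutants may be unaffected.
3. Record stock, outcrossed and wild-type animals together, since a newly appearing deficit indicates a modifier.
4. Test whether longer motion bouts precede longer sleep bouts, because ceh-17 impairs this relationship in both backgrounds.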